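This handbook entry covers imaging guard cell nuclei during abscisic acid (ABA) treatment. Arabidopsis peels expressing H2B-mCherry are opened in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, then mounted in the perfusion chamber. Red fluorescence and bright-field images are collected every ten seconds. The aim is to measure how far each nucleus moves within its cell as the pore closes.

Use the complete opening buffer throughout. Its calcium is a concern when the readout is nuclear Ca²⁺, because 20 µM CaCl₂ can produce fluctuations that a sensor such as NLS-R-GECO1 reports as peaks. Those recordings call for a baseline without added calcium. H2B-mCherry simply labels chromatin, and the measurement here is position, so there is no calcium trace to contaminate.

1. Illuminate peels in the buffer for three hours, so that pores start open.
2. Mount them and continue perfusing the same buffer, which keeps conditions steady.
3. Record for five minutes before treatment to establish how much each nuclear position normally varies.
4. Add 20 µM ABA in that buffer and follow the cells for 45 minutes. Give other peels vehicle alone, because flow and illumination might also affect movement.
5. Align the frames before tracking, so that stage drift is not counted as displacement.
6. Measure each nuclear center relative to the ends of its cell, since the cell changes shape during closure, and compare the treatments.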